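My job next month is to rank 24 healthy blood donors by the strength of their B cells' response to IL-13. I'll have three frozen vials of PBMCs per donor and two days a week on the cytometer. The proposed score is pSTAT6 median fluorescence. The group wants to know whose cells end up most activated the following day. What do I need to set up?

These numbers will come from cells fixed just after the receptor starts signaling. They will tell me how much STAT6 gets phosphorylated, while the group cares about what follows. Now and then a donor's cells show high pSTAT6 and no CD23 induction a day later. There isn't much primary-cell evidence on this, but the proposed score would put such a donor near the top. Above all, then, I need both measurements from the same cultures.

Could the two really come apart? They do in engineered B-cell lines, where a naturally occurring truncated IL-13Rα1 lowers CD23 while leaving early pSTAT6 about the same. That might explain mismatched donors, although something like poor survival after thawing could too. I can choose a score without settling the cause.

I'll thaw one vial per donor, isolate B cells by negative selection and divide them between medium alone and IL-13 at 20 ng/mL. At 30 minutes I'll remove an aliquot for pSTAT6. The remainder stays in the incubator for one day, then gets a viability dye, anti-CD19 and anti-CD23.

It would save cells to use CD23 at setup as my baseline, but starting levels are all over the place and fall fast without stimulation. I need that untreated well. My induction score will be the percentage of live B cells positive for CD23 with IL-13, minus the percentage in the untreated well harvested alongside it.

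Then I'll plot induction against pSTAT6. I'll do all 24, since a handful could easily leave out the one odd donor. The spare vials will let me see whether any mismatch comes back in viable cells.

If the readouts track each other, the pSTAT6 ranking can stand for these donors. If a mismatch repeats, I'll rank on CD23 induction, without claiming that the order would hold at another blood draw.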